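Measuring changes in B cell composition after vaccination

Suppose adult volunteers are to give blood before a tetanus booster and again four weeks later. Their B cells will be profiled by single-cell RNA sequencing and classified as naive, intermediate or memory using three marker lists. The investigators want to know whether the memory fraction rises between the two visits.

The fractions depend on comparable scores. With ordinary Seurat or SCANPY scoring, poorly matched control genes can let the memory signature win in all three states, inflating both fractions and obscuring any change.

Adjusted Neighborhood Scoring (ANS) puts these signatures on comparable ranges. Exclude markers among the 50 most expressed genes, and give each remaining marker 100 controls matched to its average expression. Within each cell, subtract the control mean from the marker and average over the list. Score all donors and both visits together with ANS, then count cells by their highest score.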